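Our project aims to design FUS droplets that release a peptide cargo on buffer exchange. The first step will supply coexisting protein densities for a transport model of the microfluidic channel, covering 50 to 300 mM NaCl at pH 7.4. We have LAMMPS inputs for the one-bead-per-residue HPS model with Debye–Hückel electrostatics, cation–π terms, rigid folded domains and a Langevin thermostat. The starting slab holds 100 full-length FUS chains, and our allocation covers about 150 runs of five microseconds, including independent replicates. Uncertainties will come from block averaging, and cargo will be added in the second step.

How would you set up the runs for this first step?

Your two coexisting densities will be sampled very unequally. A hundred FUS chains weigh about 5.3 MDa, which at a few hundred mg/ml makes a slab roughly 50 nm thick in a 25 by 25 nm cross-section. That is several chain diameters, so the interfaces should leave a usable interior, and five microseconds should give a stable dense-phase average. The dilute region may be nearly empty, so its density needs support from measured supernatant concentrations.

Before scanning, ask whether the term you will vary has any influence on the result. Salt acts here only by screening charges, so if deleting electrostatics changes nothing, a flat salt curve says little about FUS. The actual balance cannot be read from your inputs and is a finding from numerical experiments: short-range attractions tend to swamp the Coulomb term, which may need to be about four times stronger. That factor rests on thin evidence.

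Spend about 50 runs at 50 mM locating the critical temperature with Coulomb weights of 0, 1, 2 and 4, keeping the Debye length for real water. Choose the smallest weight that gives a resolvable effect in the measured direction. Then hold it fixed and run six salts with five replicates at the channel temperature. Compare the trend with FUS spin-downs in those buffers before passing either density to the transport model.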